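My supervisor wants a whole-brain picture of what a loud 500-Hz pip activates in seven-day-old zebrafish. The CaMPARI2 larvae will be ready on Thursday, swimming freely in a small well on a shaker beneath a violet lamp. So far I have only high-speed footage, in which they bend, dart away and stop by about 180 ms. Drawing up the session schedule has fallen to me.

The footage tempts me to switch the lamp on at 250 ms, but it only tells me when the muscles finish. The indicator's best window opens later, around 500-750 ms after the pip. Going early could cost me a third to a half of the enrichment in the strongest hindbrain regions, and make the fish disagree more.

So each cycle will be a pip, a wait until 750 ms, and 250 ms of 405-nm light at a measured 1.1 W/cm². A hundred cycles of 45 s means booking 75 minutes. Control siblings get their light during the 250 ms just before each pip, and I'll count escapes to make sure the groups match.

After atlas registration, I'll divide each region's red/green ratio by its control median and take log2. I expect auditory and reticulospinal regions near the top, though I'll only trust blank Mauthner cells if they are green.

Since the evidence from other groups is uneven, Thursday goes to checking onsets of 250, 500, 750 and 1,000 ms, using ten fish for each.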